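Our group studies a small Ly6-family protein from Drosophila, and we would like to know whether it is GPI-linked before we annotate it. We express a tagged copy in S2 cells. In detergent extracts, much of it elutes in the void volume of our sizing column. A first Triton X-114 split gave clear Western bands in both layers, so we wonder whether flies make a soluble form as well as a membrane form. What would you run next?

Unfold the lysate in 3 M guanidine hydrochloride before splitting it, then use the split to get rid of the guanidine before testing cleavage. Your void-volume peak points to aggregates. These can keep a lipid-bearing protein in the water layer, so your soluble form may be anchored too.

Start with a 35-mm well and 400 µL of 2% Triton X-114 in PBS, pH 7.4. After 30 minutes on ice, spin at 4°C for 2 minutes at 16,000 × g. Set some supernatant aside for an untreated split. Take two 120 µL portions, add 120 µL of 6 M guanidine to each, and leave them on the bench for 45 minutes.

Next add 150 µL of the 2% buffer and 1,000 µL of a 0.1% version. You are now near 0.5 M guanidine, still too much to trust the cleaving enzyme, phosphatidylinositol-specific phospholipase C. Give the tubes 10 minutes at 37°C and 10 minutes at 21,000 × g without refrigeration. Carefully take off all the water layer. Top up the roughly 50 µL of detergent with 550 µL of 0.1% buffer and cool until transparent, which brings guanidine to around 0.04 M.

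Put 8 U of enzyme into one tube only. After 2.5 hours at room temperature, split both again. Supplement every layer with 30 µg BSA, precipitate with methanol/chloroform, boil in SDS sample buffer, and blot equivalent fractions.

An aqueous band that moves into detergent upon unfolding argues against a true soluble form. A detergent band that then fades with enzyme indicates GPI linkage, even if little reappears opposite it, since the product sticks poorly to PVDF.

Treat this as a qualitative starting recipe that may need adjusting for flies. Probe for a known endogenous anchored protein, and if it resists cleavage, try another wash and fresh enzyme before interpreting yours.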